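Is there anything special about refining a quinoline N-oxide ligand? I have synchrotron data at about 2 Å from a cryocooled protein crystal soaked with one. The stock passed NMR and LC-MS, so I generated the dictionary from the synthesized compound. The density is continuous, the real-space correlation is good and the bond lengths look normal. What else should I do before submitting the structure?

An irradiated crystal need not contain the molecule you added, however pure the stock. In quinoline N-oxides the oxygen can move from nitrogen to carbon, with the 2-quinolone the likeliest product. Only one non-hydrogen atom shifts, by about 2.6 Å, so the correlation can stay good, and your normal bond lengths mostly reflect the dictionary.

The essential job is to let omit density show where the oxygen is attached.

1. Remove the ligand and site waters and calculate a simulated-annealing omit map. A water could otherwise occupy the relocated oxygen's density.
2. Orient the ring from its fused outline and substituents, making sure it is not flipped.
3. See which ring atom bears the oxygen. In your N-oxide refinement, negative difference density on oxygen plus a positive peak 1.2–1.4 Å from an adjacent carbon points to migration. Negative density by itself points to oxygen loss.
4. If migration looks possible, make a dictionary for each isomer, with N–O near 1.30 Å and lactam C=O near 1.24 Å, and refine them the same way. Compare local residuals, the oxygen's B-factor against the ring's, and hydrogen bonding, remembering that the lactam nitrogen is a donor. R-free will not settle it. Use a mixture only if both sites have density.
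5. To investigate the cause, compare early and late frames if completeness permits. Growth with dose implicates X-rays, but no change is inconclusive because conversion may be fast or precede collection. Chromatography of unexposed crystals can help, whereas intact mass cannot separate the isomers.
6. Submit the species you observe with its own definition, and name both the added and modeled compounds. Do not explain the N-oxide's potency through a migrated oxygen's contacts.

The evidence for migration is slim, and radiation is only its inferred cause. If your oxygen sits on nitrogen, keep it there. If the map cannot tell, keep the supplied compound and say so.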